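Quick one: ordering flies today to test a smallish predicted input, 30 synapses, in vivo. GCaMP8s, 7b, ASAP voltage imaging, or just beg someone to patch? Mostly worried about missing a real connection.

Order GCaMP8s. It's the best first screen of those options because it is very sensitive to small, brief activity and slow enough to image easily. However, 30 synapses may produce only a subthreshold voltage change, so trust a well-controlled positive and take a persistent negative to someone who patches.

The alternatives each have a place:

- Patching is the least likely to miss the connection, since averaging can resolve inputs below a millivolt. Go straight there if the soma is accessible and you need a convincing negative, or if the input is probably inhibitory and the target is quiet. Even then, distant inputs can be attenuated at the soma.
- GCaMP7b is useful when the processes are too thin or dim to find, thanks to its bright baseline. It's a cheap backup to add to today's order.
- ASAP can report hyperpolarization and subthreshold events, but small signals demand fast imaging and a lot of averaging. I'd only choose it if it already works on your rig.

Order CsChrimson for the presynaptic cells too, making sure that opsin and indicator use separate systems, such as LexA and GAL4. Feed 0.4 mM retinal for two to three days in the dark. Start with one-second red light trains at 20 to 40 Hz, with 10 to 20 repeats about 30 seconds apart, in six to eight flies plus no-retinal controls. Image the branch where the connectome puts the synapses, because a local signal may never reach the soma. Confirm that the presynaptic cells respond, and if possible run a strong known input as a positive control. A downstream response alone won't prove that the connection is direct.

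Inhibition in a live fly can also hide a real excitatory input, so have blockers ready. If you see nothing, reimage that branch after 15 minutes in 150 to 300 µM picrotoxin plus 50 µM CGP54626, though the doses may need adjusting for your cells. Spontaneous activity rises, so give controls the same drugs, accept only stimulus-locked responses and report the drug-free result too. Skip this for an inhibitory GABA or glutamate input, which the drugs would block.

Before you order, spend ten minutes checking the predicted transmitter and the fraction of the target's input those synapses represent. Thirty out of 500 is promising, whereas 30 out of 20,000 would send me to the patcher now. If it's GABA or glutamate, plan to activate the target with a sensory stimulus and look for a reduction in that response.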